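On a quick reading, I'd have said that an animal whose track breaks into very short bouts is restless. But a segmentation model with Gaussian noise finds outliers so improbable that it invents a behavioural switch to explain each one. The restlessness belongs to the assumed distribution.

My other reading was on resting brain scans. Requesting only a few networks produces denser connections, less consistent from person to person, probably because separate signals have to share a time course. Both analyses settle something in advance, and the price appears in the very result that is wanted.

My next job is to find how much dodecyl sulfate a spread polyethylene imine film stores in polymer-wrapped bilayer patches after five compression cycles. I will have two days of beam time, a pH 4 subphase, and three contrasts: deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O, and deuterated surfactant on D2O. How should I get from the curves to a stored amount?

What might I settle in advance without noticing? Ordinary co-refinement would make the patches identical in all three films. That is my equivalent of the noise distribution or network count, and storage is the result at risk. A film without patches could pull the common coverage down, making the reservoir look too small. I can't simply substitute a better fixed assumption, as the trackers do, because I don't know each film's coverage.

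The particular fact to remember is that about 40% coverage in the first two contrasts can be unresolvable in the third. Deuteration may shift assembly, but that is unproven.

I'll simulate all three from zero coverage upwards. I'll share chains, headgroups, bound polymer and patch thicknesses, then free the underlying surfactant and polymer fractions by contrast, zero included, keeping the split only if it clearly helps. Finally, I'll check total surfactant against the air-contrast-matched measurement at Q = 0.01–0.03 Å⁻¹. An excess above about 4.2 μmol/m² will support storage for that composition only.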